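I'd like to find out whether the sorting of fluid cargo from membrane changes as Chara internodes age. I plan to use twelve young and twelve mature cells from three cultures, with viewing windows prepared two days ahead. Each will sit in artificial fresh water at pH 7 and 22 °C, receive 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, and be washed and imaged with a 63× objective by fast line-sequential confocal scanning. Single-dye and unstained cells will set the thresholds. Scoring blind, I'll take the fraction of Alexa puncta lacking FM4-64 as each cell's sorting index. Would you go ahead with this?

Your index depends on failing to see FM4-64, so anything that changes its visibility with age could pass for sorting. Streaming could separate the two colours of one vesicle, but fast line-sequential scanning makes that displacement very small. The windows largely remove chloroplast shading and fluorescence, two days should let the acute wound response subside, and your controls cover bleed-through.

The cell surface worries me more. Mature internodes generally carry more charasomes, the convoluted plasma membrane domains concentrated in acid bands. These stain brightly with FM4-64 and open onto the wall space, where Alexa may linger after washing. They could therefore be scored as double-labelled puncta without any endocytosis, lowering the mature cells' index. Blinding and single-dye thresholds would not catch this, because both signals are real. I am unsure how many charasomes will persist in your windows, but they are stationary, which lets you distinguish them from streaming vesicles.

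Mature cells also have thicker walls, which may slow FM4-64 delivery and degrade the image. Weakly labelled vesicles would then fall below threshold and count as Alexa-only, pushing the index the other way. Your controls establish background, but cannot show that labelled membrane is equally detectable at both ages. Could a vesicle be Alexa-only without any sorting at all? It could if it formed before much FM4-64 had crossed the wall. Later vesicles might be brightly labelled, so their intensity would not expose the problem. Both dyes need to reach the membrane before uptake begins, and cold should allow that by pausing endocytosis while diffusion continues.

The size of the effect and the loading time cannot be reasoned out, and are experimental findings in Chara. Short warm pulses tend to leave many Alexa-only puncta, most of which are absent after cold loading. The evidence is thin, and the wall is only the likely cause.

I would change the labelling before going ahead. Chill both age groups for ten minutes, give both dyes together for 45 minutes on ice, wash cold and chase for about 40 minutes at room temperature. Score only streaming puncta to exclude charasomes. If Alexa-only puncta persist, lengthen loading until overlap plateaus at each age before suggesting sorting.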